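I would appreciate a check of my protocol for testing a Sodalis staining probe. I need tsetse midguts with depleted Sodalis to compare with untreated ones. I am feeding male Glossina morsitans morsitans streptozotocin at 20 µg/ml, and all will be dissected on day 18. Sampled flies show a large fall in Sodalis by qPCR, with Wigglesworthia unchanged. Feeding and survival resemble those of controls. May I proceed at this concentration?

Such readings arise because streptozotocin hits Sodalis while sparing Wigglesworthia. They mislead when treated females must breed, since 2.5–20 µg/ml atrophies ovaries and stops deposition after one cycle despite normal Wigglesworthia. Founding a line therefore calls for continuous feeding at 0.5 µg/ml. Your flies are males destined for dissection, so that constraint does not apply. Proceed at 20 µg/ml. Confirm depletion by qPCR on day 18, stain treated and age-matched untreated midguts together, and image them with identical settings.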